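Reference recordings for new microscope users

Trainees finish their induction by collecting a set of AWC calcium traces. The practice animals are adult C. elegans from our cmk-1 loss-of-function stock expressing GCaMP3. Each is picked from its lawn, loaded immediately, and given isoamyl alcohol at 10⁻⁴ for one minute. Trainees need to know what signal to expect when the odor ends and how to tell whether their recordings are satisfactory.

Expect the usual calcium rise after removal. Immediate imaging is a problem with wild-type adults, in which recent feeding can leave the average response flat. This stock lacks CMK-1 and responds robustly whether fed or starved, so proceed with the normal routine.

1. Load directly from the lawn. A food-free hold is unnecessary for obtaining a response in this genotype.
2. Record at least ten animals, because individual responses vary.
3. Calculate ΔF/F₀ = (F − F₀)/F₀ using one fixed baseline window, so that cells of different brightness can be compared.
4. Run buffer-only switches and measure their peaks in the same way, because the highest point of a noisy trace is positive even when nothing happens.
5. Plot individual peaks with the mean. Accept the set if the removal response clearly exceeds the buffer controls, since that shows successful delivery and detection.

Findings on feeding dependence are mixed across labs. If your later project uses wild type, check that strain both fed and starved.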